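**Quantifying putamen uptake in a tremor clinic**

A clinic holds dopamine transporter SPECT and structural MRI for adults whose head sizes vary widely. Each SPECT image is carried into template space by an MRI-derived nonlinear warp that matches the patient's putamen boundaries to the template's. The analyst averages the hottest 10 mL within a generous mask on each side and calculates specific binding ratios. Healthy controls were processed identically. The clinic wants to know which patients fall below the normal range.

A hasty head-size adjustment would add bias to these ratios. Such adjustment belongs to affine registration, which leaves small heads with oversized striata because striatal volume grows only as intracranial volume^0.4. There, the hottest-voxel count should be multiplied by DET^0.6, where DET is the native-to-template determinant.

Here, the nonlinear warp has already brought every putamen to the same size, so 10 mL samples a comparable share in everyone. Keep the fixed volume, divide its mean by reference uptake, subtract one, and compare the lower side with the control limits.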